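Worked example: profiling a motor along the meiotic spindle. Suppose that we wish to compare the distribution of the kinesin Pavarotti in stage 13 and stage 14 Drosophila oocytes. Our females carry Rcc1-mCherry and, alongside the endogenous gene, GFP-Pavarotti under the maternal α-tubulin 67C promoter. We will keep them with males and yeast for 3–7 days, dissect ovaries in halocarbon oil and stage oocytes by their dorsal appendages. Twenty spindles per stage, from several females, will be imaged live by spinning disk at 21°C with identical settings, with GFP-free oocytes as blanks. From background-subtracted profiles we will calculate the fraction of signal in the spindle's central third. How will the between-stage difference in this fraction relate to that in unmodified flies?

The central-third fraction measures the shape of the profile. An even distribution gives about 0.33, enrichment at the equator gives more, and a uniform change in brightness cancels out.

We should consider whether the extra Pavarotti made from a tubulin promoter could create a stage difference that normal oocytes lack. The most direct route would be for its concentration to change substantially between stages, so that it filled the central binding sites and spilled along the spindle more in one than in the other. That is unlikely here. The nurse cells have delivered their contents and are degenerating by stage 13, and the oocyte's condensed chromosomes are essentially silent, so the promoter has already done its work. Translation can continue, but it adds to a pool built up over many hours, whereas stage 13 lasts roughly an hour and mated, well-fed females lay mature eggs without prolonged storage. Both groups of spindles should therefore draw on a similar supply.

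A shared excess could still add signal along the spindle arms, lowering both fractions and somewhat compressing the gap between them. It gives us little reason to expect a new or reversed difference, because a redistribution at similar protein levels requires a change in the spindle or in the motor's regulation, and the oocyte itself controls those.

We can thus subtract the stage 13 mean from the stage 14 mean, allowing for variation among females, and read a positive value as increasing concentration at the equator. **The between-stage difference should reflect that in unmodified flies, with the same direction and probably a broadly similar size, although the exact fractions may differ.**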